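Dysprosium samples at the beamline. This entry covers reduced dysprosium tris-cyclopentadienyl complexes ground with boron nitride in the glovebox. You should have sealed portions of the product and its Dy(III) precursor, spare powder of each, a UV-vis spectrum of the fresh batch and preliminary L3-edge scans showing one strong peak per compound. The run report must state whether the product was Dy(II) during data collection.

Judge the product by whether it has lost the precursor's second-derivative minimum 2–3 eV below the main peak. These Dy(II) complexes are 4f⁹5d¹, and reduction lowers the peak by just 0.2–1 eV, so position alone makes good material look oxidized.

1. Prepare a 1:1 mixture of product and precursor. Its weakened minimum will show whether your measurement can reveal partial oxidation.
2. Collect repeated scans of all three with the same settings and a simultaneous calibration foil. Work under vacuum at 100 K or below with an unfocused beam, because material that lasts hours this way can oxidize in seconds in a focused beam at room temperature.
3. Normalize and compute d²μ/dE² with matching grids and smoothing. Use the least smoothing that gives a repeatable precursor shoulder, since too much can make contaminated product appear clean.
4. Mark the extra minimum using your own precursor data. Keep it distinct from the main peak's minimum, which both oxidation states have.
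5. Inspect the product at that energy. Write "predominantly divalent" only if the feature is absent there and visible in both references at comparable noise. A shallow minimum signals Dy(III). If the mixture shows nothing, the test is inconclusive.
6. Compare the first scans with the last, because ingrowth reveals oxidation during collection.
7. Locate each peak where dμ/dE = 0. The product's should be slightly lower, which supports the assignment.
8. Recover a portion without air contact and repeat the UV-vis. Treat this as semiquantitative, because recovery can lose perhaps 20%, boron nitride scatters light and insoluble products go unseen.
9. Expose another portion to air and remeasure the edge. Expect the trivalent peak position. Note whether the shoulder appears, as decomposition need not yield anything like the precursor.
10. Measure a mixture series before stating purity, since the detection limit is unknown. Validate the test afresh for any other ligand family.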